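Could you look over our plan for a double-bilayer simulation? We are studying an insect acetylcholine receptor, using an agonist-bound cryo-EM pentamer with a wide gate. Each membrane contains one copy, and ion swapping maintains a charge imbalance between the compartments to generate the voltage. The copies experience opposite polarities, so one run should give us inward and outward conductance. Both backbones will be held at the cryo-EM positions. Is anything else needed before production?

An open-pore cryo-EM structure can still have pinched extracellular side entrances. Holding them fixed can reduce inward current severalfold, however you generate the voltage.

First run about four 1 µs single-bilayer replicates without backbone restraints or voltage, weakly tethering the agonist. After domain RMSDs and entrance radii plateau, choose at least two representative frames with open, hydrated pores. Build your double bilayers from these, restraining each to its own frame at 5 kcal/mol/Å². Evidence is limited and improvement may be partial, so check both polarities against recordings and a deposited-model control.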